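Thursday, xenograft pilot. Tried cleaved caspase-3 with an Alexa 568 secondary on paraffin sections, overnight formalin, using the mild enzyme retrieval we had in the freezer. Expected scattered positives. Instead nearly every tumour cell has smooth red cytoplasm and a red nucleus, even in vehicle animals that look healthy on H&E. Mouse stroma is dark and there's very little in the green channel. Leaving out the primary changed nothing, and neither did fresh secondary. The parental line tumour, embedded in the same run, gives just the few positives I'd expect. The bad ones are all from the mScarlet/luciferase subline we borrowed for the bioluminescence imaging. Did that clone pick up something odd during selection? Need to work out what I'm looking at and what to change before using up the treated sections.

I'm most likely seeing mScarlet itself. It overlaps Alexa 568, an untagged version fills both cytoplasm and nucleus, and the signal is confined to the labelled subline without needing primary. Formalin and paraffin dim fluorescent proteins, but a cell packed with mScarlet needs only a fraction to survive to stand out, and my enzyme retrieval skipped the heat that might have finished it off. Survival varies between labs and tissues, so I need to confirm it in these tumours. There's no reason to suspect an odd clone.

Before touching the treated sections, I'll use vehicle and parental spares:

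1. I'll dewax, rehydrate and mount one of each in aqueous DAPI medium, with no retrieval or antibodies, and image both at the same settings. Red in the subline alone confirms the reporter and excludes secondary binding.
2. I'll switch to an Alexa 647 secondary at about 1:500, checking on a no-primary slide that mScarlet doesn't leak through the far-red filters. Alexa 488 is a reasonable alternative, since green is quiet.
3. I'll compare the enzyme with citrate pH 6 retrieval for 20 minutes at 95 to 100 °C. Heat is usual for cleaved caspase-3 and should reduce the red, though I won't count on complete removal. Parental tumour will show whether the scattered positives stain properly.

If fluorescence is still awkward, HRP with DAB avoids the reporter altogether. I shouldn't score apoptosis from today's red images, but any surviving mScarlet could make a handy tumour mask, so I'll keep that channel free.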